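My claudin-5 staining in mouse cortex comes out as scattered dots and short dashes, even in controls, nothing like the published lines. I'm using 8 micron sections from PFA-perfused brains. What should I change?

Change the fixation first. Claudin-5 is sensitive to PFA crosslinking, and perfusion followed by a long postfix often leaves only patches of signal. Cut sections from fresh-frozen brain, air-dry them, and fix in methanol at -20°C for ten minutes. If you need PFA for other markers, keep the postfix to two to four hours.

For the brains you already have, try antigen retrieval in citrate at pH 6 or Tris-EDTA at pH 9 for 15 to 20 minutes at about 95°C. Use charged slides and dry the sections well so they stay on.

Section thickness is probably contributing too. Capillaries wander in and out of an 8 micron section, so even perfectly stained junctions appear as dots in cross-section and dashes when cut obliquely. The long published lines are usually projections through much thicker tissue. Cut 40 to 50 micron floating sections, incubate in primary for 48 hours at 4°C with 0.3% Triton, and project confocal stacks taken at about 0.5 micron steps.

The quickest way to separate the two is to stain neighboring sections with and without retrieval, adding a vessel marker such as CD31 or tomato lectin, and find vessels running lengthwise. If those have continuous lines and the dots sit on cross-cut vessels, your staining is fine and you only need thicker sections. If they are patchy and improve with retrieval, it is fixation. Dots outside vessels suggest background, so spin the antibodies and run a secondary-only control, especially with a mouse primary.

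Should methanol-fixed tissue also look patchy, titrate the primary from about 1:50 to 1:500 or try a different antibody. Get controls looking continuous before comparing groups, since this artifact closely resembles barrier damage.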